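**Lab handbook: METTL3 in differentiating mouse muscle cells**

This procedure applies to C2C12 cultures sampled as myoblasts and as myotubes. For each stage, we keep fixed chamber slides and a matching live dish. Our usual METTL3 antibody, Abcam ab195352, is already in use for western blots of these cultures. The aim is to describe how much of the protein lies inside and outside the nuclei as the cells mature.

1. Stain with Proteintech 15073-1-AP, because ab195352 gives little cytoplasmic staining even when the protein is there. Passing knockdown validation does not rule this out.
2. Titrate against METTL3-depleted cells, because background haze can resemble cytoplasmic protein.
3. Fractionate the matching dishes, check purity markers, and confirm that blots and images change in the same direction. Here ab195352 is suitable, since it recognizes both pools after denaturation.
4. Compare with tagged METTL3 where feasible. The antibody advice rests on one laboratory's work and needs verifying in mouse muscle.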